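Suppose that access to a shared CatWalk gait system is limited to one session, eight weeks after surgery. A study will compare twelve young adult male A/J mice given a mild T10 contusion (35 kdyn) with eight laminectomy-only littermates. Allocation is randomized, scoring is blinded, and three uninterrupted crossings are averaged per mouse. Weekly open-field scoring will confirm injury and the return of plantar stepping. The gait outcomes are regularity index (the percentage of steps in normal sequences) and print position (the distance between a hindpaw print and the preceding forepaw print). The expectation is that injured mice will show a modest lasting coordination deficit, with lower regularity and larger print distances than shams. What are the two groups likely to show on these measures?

If the injury leaves a modest coordination deficit that these measures can detect, I should see shams stepping steadily, with regularity near 100% and hindpaws landing close to the forepaw prints, and injured mice sitting consistently outside that range. That needs both a persistent deficit and a tight sham baseline.

A 35 kdyn contusion should spare considerable white matter, and eight weeks allows most spontaneous recovery to occur. Regularity only counts footfall order, so a mouse with residual damage can score normally. Open-field scoring will establish that the injury happened, but not that a deficit remains on this index.

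Then there is the baseline. A/J mice lack dysferlin, but their muscle disease progresses slowly and should be slight at this age. Their temperament worries me more, because they are markedly inactive and hesitant in unfamiliar places, and the CatWalk depends on voluntary walking. In a single session, with no training mentioned, I expect creeping, stopping and turning from shams too.

Does requiring three uninterrupted crossings deal with that? It removes outright stops, but a continuous crossing can still be slow and uneven, and some mice may never supply three. Slow, tentative walking loosens step sequences and shortens strides, leaving the hindpaw farther behind the forepaw print. An intact mouse could therefore produce the very pattern expected from injury. Randomization and blinding prevent allocation and scoring bias, but cannot remove this scatter. With twelve against eight, I need a difference of about 1.35 standard deviations for 80% power, which is a lot to ask of a mild, largely recovered injury. Even a difference in print position could reflect one group walking more slowly, so I would only interpret it at comparable speeds.

My expectation is that the groups will overlap broadly on both measures, probably without a clear injury effect. Shams may well look imperfectly coordinated themselves, with variable regularity and sizeable print distances, and injured mice should look much the same. I would read that as an insensitive test in this strain, leaving a lasting deficit unresolved.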